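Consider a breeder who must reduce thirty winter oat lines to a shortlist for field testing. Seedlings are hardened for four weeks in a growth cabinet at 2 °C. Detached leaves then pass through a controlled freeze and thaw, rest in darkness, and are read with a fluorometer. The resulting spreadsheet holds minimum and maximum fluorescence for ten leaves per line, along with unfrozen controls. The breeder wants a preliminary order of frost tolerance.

Whether cabinet hardening is adequate depends on the crop. In very hardy cereals, namely winter wheat and triticale, leaves hardened only above freezing give fluorescence rankings that say little about survival. Those crops are best sampled outdoors toward the end of winter, once they have endured prolonged frost.

These seedlings, however, are oats. In less hardy species such as oats and barley, cabinet hardening and a simple fluorescence ratio can be enough, so the conventional screen is a sound choice for this shortlist.

For every leaf, calculate Fv/Fm = 1 − Fo/Fm, where Fo is the minimum reading and Fm is the maximum. Verify that the unfrozen controls lie near 0.8, which shows that the material was healthy. Then average the frozen leaves within each line and sort the means from highest to lowest, reporting their standard errors. Lines that retain higher values suffered less injury and should go forward. As with any indirect screen, the subsequent field test will show how well the chosen lines actually overwinter.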